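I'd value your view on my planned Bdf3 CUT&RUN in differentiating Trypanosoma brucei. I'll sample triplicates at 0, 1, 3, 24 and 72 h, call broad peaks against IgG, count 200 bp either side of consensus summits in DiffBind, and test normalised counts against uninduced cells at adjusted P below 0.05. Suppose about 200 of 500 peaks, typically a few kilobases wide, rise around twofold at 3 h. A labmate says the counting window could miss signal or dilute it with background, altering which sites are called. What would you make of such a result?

Let's imagine those 200 calls turned out wrong despite clean IgG, and work backwards. Could the window have done it? We're counting about 400 bp within a peak several kilobases wide, so we're sampling its most enriched part, with little background, at identical coordinates in every sample. Discarding the flanks costs counts and can miss spreading, while any background compresses fold changes. Both mainly lose calls. To manufacture a twofold rise, signal would have to contract towards the summit at hundreds of sites, which is unlikely and would show in the coverage profiles.

Next we reach normalisation, which IgG can't validate. If the 3 h cells simply gave better cleavage relative to background, library-size scaling could make peaks rise. But we'd expect that to lift peaks broadly, whereas we have 200 doubling and 300 not called. We can check that those 300 really stay near baseline and aren't just weaker peaks missing significance.

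We should therefore read this as increased Bdf3 occupancy at a substantial subset of sites early in differentiation, relative to the normalisation baseline, since absolute binding per cell needs external calibration. Recounting across whole peaks would probably shuffle borderline calls and leave the main finding intact. We can keep the planned window.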